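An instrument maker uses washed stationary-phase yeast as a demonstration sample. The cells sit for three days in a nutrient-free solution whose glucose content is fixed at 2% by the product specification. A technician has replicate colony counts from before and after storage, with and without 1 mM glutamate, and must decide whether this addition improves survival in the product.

Testing only at 2% glucose is customary, and its weakness is that it can miss protection available at lower, equally lethal doses. That matters when a negative result is used to call a compound generally inactive.

Here the specification fixes glucose at 2%, so rescue at 10 mM could not change the decision. The technician should use the existing counts, calculate final over initial survival, and estimate log10(survival with glutamate / survival without) with a confidence interval. The result answers the question for this product, and no titration is needed.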